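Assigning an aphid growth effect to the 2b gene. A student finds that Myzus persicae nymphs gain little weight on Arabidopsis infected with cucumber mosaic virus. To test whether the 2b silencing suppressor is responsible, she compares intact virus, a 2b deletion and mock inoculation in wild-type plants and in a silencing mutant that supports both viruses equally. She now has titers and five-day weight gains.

Matching gains would neither clear 2b nor validate the mutant, because losing silencing can replace deterrence with toxicity. She should record 12-hour electrical penetration graphs in all six groups and remeasure nymph growth rates after transfer to healthy wild-type plants. Relative to each genotype's mocks, reduced phloem ingestion with recovery indicates deterrence, while sustained ingestion without recovery implies toxicity. Mixed patterns are inconclusive. Intact virus in wild type sets the reference. If the deletion reproduces its mechanism, 2b is dispensable as the trigger. A mechanism seen only in the mutant cannot explain normal infection.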